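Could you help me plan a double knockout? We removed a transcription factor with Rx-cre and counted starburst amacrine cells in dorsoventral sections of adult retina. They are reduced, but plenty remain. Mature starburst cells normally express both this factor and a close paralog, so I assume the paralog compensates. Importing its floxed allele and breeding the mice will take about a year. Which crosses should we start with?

Dorsoventral counts are customary, but they can mimic compensation because Rx-cre may delete fully only in nasal retina, leaving escaped cells elsewhere. Before breeding, co-stain the surviving starburst cells for your factor. Map deletion on oriented wholemounts too, since evidence for the nasal bias comes from a single colony. Then cut nasotemporally and report the fully deleted region separately, against position-matched controls. If starburst cells vanish there and survivors elsewhere retain the factor, incomplete deletion explains your remainder. Survivors lacking the factor would make the paralog worth pursuing.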